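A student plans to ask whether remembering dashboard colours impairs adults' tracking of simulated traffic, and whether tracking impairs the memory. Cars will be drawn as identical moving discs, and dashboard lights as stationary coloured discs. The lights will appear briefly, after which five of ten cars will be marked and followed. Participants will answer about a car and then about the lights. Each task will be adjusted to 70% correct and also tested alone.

Question 1. If only memory declines, can the student conclude that dashboard colours cost tracking nothing?

Answer. No. When tracking sits inside a colour retention interval, it often shows no loss, even with calibrated tasks and especially when it is reported first. A flat average can also conceal individuals who track worse.

Question 2. How should the trials run?

Answer. Show the lights and mark the target cars simultaneously. Hide the colours and marks during the motion. Then ring one car and restore the lights at the same instant, and only afterwards ask about one task at random. Compare with single-task blocks that look identical, collecting about 250 responses per task and load from everyone. Each cost is logit(single accuracy) minus logit(dual accuracy), where logit(p) = ln[p/(1−p)].

Question 3. What would losses in both tasks mean?

Answer. Losses of about 10 to 20 percentage points are expected. They might reflect competition when the lights and cars are first taken in, so they do not demonstrate one store. The student should conclude that the two tasks impair each other in this display.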